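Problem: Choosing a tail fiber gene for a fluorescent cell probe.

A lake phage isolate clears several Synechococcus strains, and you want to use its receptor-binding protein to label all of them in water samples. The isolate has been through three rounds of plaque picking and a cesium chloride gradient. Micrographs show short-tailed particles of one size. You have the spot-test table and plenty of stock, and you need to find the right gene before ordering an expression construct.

First establish how many genomes are in the stock that produced your table. Treat the particles with nuclease, extract and deeply sequence their DNA, and assemble all clean reads de novo. Inspect every viral contig. Phages that look identical can remain together through plaque picking and banding, so a fiber taken from the best contig could belong to a phage that infects only some of your strains. For now, the table describes the stock.

Then continue as follows.

1. Count the complete genomes. Separate circular assemblies, each with terminase, portal and capsid genes, indicate separate phages. Compare coverage and search unmapped reads for a scarce member. If one genome explains essentially all viral reads, accept one phage within the detection limit and go to step 4.
2. If there are several, design primers specific to each, for example in the large terminase gene. Test lysates from several fresh single plaques. Propagate and resequence any with only one marker. If the markers never part, report co-occurring phages.
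3. Search for integrases, repressors and excisionases, and run the same PCR on the uninfected host to check for a resident prophage. Lysogeny genes alone do not explain why two phages stay together.
4. Confirm productive infection of every cleared strain by dilution plating or a rise in titer. For a mixture, add genome-specific quantitative PCR to see which member increases over the inoculum, because plaque counts cannot tell you.
5. Choose candidate fibers from the genome that multiplies on your target strains, and test the protein's binding directly. If different members cover different strains, you may need more than one probe.

The evidence for such persistent mixtures is thin, and their frequency is unknown. An inflated host range is an inferred risk, and the coverage, prophage and quantitative PCR checks are precautions. Your own assembly will show whether the concern applies.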